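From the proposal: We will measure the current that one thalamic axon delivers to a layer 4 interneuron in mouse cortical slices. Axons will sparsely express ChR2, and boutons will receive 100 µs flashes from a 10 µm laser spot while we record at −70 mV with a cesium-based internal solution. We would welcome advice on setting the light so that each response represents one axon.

Reviewer's comment: The stimulus here lands on the very structure whose output is being measured. Turning such a stimulus down may weaken that output, as well as recruiting fewer inputs.

The tempting choice is to dim the laser until half the trials fail. At cerebellar mossy fiber terminals, that can leave late, jittery successes of about 40% of the unitary amplitude, probably because slow depolarization admits less calcium. If thalamic boutons behave similarly, the applicants would report too weak a connection. This is only a suspicion, and results differ between laboratories, so they should test it.

Brief illumination of a terminal need not give all-or-none release. At each site, I recommend raising pulse energy from below threshold, with 80–100 trials per level, and plotting failures, success amplitude, latency and jitter separately. Unitary amplitude should come from the lowest energy at which failures and amplitude have leveled off and timing is tight. Isolation should rest on the small spot: moved in 2 µm steps at that energy, it should lose the response within about one diameter.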